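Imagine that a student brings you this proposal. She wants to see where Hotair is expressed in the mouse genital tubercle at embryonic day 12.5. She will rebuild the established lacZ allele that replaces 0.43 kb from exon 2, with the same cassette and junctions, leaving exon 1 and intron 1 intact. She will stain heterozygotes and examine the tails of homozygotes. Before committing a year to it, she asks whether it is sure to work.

You can tell her to expect success on both counts. That design stains the genital tubercle and tail bud, where the RNA is, and homozygotes have the tail vertebra phenotype.

Notice how easily she could have chosen otherwise. Take out 2.3 kb from exon 1, nearly the entire gene, and you get the same tails but a failed reporter. Perhaps that deletion removes something needed for regulation or splicing, or perhaps the fault is peculiar to the construct. What we know to work is the complete exon 2 design, so she is right to copy every part of it.

Her mice will still be a new line, and a new line gets a pilot. Would seeing the tail phenotype be enough? No, because the failed reporter passes that test too. She should stain day 12.5 heterozygotes alongside wild-type littermates and a dependable lacZ line, and locate Hotair RNA in embryos of the same age. Tell her to build it as proposed, and to start mapping when the two patterns agree.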